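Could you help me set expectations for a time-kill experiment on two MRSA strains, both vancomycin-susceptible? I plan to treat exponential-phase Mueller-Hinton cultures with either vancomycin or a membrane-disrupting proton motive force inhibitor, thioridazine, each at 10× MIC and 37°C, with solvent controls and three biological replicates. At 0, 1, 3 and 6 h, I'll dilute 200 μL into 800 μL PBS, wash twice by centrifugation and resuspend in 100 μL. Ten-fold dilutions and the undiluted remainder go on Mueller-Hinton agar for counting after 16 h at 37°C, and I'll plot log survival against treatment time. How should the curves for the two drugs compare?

The two drugs act on different timescales. Vancomycin blocks cell wall assembly and kills growing staphylococci slowly, with little gain in speed above a few multiples of the MIC. Thioridazine at 10× MIC will probably be at a few hundred micrograms per millilitre, where this cationic amphiphile should damage membranes extensively as well as collapse the proton motive force. That injury is rapid and does not require growth.

One concern is that injured survivors could form colonies too late for a 16 h count, exaggerating killing. With a doubling time of roughly 30 minutes, S. aureus needs about 10 to 12 h to make a visible colony, leaving several hours for recovery. Missing even half the survivors would shift a point by only 0.3 log, whereas creating a 2 log gap between the drugs would require missing 99% in one arm. Late colonies might slightly raise the tail of a curve, but are unlikely to change the ranking.

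Drug carryover could also suppress growth on the undiluted plates. However, the first dilution lowers free drug to 2× MIC, and two washes should reduce it roughly a hundredfold or more before it diffuses into the agar. Carryover should therefore be negligible.

Thioridazine should give much the steeper curve in both strains. As rough estimates, expect a fall of 2 to 4 logs or more within the first hour, with counts approaching or reaching the detection limit by 3 to 6 h. Vancomycin should show little change at 1 h, up to about 1 log of killing at 3 h and about 1 to 2 logs at 6 h, while the solvent controls grow. The plan is suitable as written, with colony-free samples plotted at the detection limit, nominally about 6 CFU/mL if 90 μL of the concentrated suspension is plated.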